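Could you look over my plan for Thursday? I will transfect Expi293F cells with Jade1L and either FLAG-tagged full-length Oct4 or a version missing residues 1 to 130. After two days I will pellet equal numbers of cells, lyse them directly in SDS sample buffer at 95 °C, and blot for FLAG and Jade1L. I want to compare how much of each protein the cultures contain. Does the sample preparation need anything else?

Your cells go straight into hot SDS, which denatures their proteases as they lyse. This truncation does appear to be degraded when native Expi293F lysate incubates with DNA-coupled beads, and in those long pull-downs it makes sense to add MG-132 alongside the usual inhibitor cocktail. Your samples never spend time as an active lysate, so MG-132 is unnecessary. Prepare them as planned, load equal cell equivalents, normalize the FLAG and Jade1L bands to a loading control, and read the differences as differences in what the cells contained at harvest.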